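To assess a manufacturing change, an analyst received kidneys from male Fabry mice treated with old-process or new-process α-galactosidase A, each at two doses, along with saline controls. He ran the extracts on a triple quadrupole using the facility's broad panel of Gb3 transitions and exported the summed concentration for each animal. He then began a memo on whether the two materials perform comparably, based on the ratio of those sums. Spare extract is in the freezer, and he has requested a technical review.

A summed kidney Gb3 signal comes from two pools that behave differently. Non-hydroxylated species fall when the mouse receives enzyme, whereas species bearing one or two additional ceramide hydroxyls stay close to untreated levels. The second pool leaves a floor of roughly half the starting total, whichever instrument measures it. That is especially troublesome in a comparability memo, because a weaker batch can give nearly the same sum as a stronger one.

The analyst should revise the work as follows.

First, he should audit the panel for transitions covering all three hydroxylation classes, across approximately C16 to C26 and the unsaturated forms. Each additional hydroxyl raises the neutral mass by 15.9949 Da, starting, for example, from 1023.67 for non-hydroxylated d18:1/16:0. If the precursors are sodiated, potassium adducts can masquerade as hydroxylated species. A quadrupole cannot resolve the 0.021 Da gap, so those assignments need support from retention times or accurate mass.

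Second, he should inject pools of saline and treated extracts, freeze the analyte list, and classify it structurally before examining the groups. Every animal then needs three class sums, calculated against the internal standard and corrected for protein.

Third, and most importantly, the memo's primary figure should be the new-to-old ratio of geometric means for non-hydroxylated Gb3 at each dose, with confidence intervals. Percent remaining, 100 × treated/saline, should follow for each class and the total. The hydroxylated residue counts as uncleared substrate, but it does not establish poor delivery, since slow hydrolysis could also explain it.

Last, he should confirm the pattern, because the supporting data are sparse and the gain in discrimination is inferred. Hydroxylated classes should sit near saline, and sorting by chain length or double bonds should explain the response less well. Wild-type kidney, if available, will define baseline. Any dose at which both materials reach that baseline cannot distinguish them, so the comparison must rely on a lower one.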